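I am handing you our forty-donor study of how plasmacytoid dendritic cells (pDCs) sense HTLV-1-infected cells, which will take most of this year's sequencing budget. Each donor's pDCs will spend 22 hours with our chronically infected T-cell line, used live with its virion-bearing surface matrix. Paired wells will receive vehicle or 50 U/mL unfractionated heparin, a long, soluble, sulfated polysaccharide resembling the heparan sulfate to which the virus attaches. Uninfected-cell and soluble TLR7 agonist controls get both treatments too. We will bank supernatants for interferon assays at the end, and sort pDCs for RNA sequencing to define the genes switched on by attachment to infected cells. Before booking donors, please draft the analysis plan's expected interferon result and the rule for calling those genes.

The tempting draft predicts that heparin will suppress interferon and defines attachment genes as those whose induction it removes. Both parts depend on heparin actually separating pDCs from infected cells, which has not been measured in this coculture.

Competition is plausible for a free virion approaching heparan sulfate. Here, however, virions are clustered in a matrix on a living cell, and heparin is a long chain able to bind several proteins at once. It could link that matrix to pDC surfaces, or loosen virion-rich fragments that remain in the well and reach more pDCs. From known biology, pDC contacts also use integrins, and HTLV-1 has other receptors, including GLUT1. Occupying heparan sulfate sites therefore need not stop either contact or sensing.

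In favour of suppression, the dose is high enough to favour coating over bridging, and dispersed virus is generally a weaker stimulus than cell-associated virus. Still, a clean block requires every alternative route to fail for 22 hours, with nothing washed away. Persistence seems more likely, while enhancement is a real but less certain possibility.

The existing controls cannot settle this. The soluble agonist reveals general effects on TLR7 signalling, and uninfected cells reveal background effects of heparin, but neither carries viral matrix. Both could look perfect while heparin increased viral delivery. With supernatants assayed only at the end, that discovery would come after the donors had been used.

The plan should therefore predict, with moderate confidence, that infected cells induce strong interferon which persists and may rise with heparin. Before booking forty donors, run the design on three or four, assaying interferon immediately and counting pDC conjugates with infected cells. Include a membrane-separated condition, to replace heparin unless both measures clearly fall.

Call genes in a donor-paired model, at a 5% false discovery rate, when they rise at least twofold with infected versus uninfected cells and that induction shrinks significantly under the validated block. If separation is the block used, label them contact-dependent, since it removes attachment and subsequent viral transfer together.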